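A cell that has just been handled roughly may fail a test that it would otherwise pass. I've been reading about T cells in the dura, the brain's outer covering. Measuring their cytokines takes both tissue digestion and hours of chemical stimulation. Digesting first reportedly leaves fewer alive, possibly because stressed cells tolerate stimulation badly, so the advice is to stimulate the tissue whole. The evidence is thin, but it suggests that apparent frailty can come from the procedure.

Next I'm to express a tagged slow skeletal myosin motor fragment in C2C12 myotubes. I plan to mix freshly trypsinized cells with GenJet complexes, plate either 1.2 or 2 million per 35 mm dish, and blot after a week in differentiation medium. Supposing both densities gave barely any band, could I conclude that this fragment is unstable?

I'd also be dissociating cells right before making heavy demands on them, when they may be least able to cope. Trypsin matches the digestion, while polymer exposure and fusion match the stimulation. My loss would show as missing myotubes, and therefore missing protein, even with a perfectly stable fragment. Agreement between densities wouldn't help, because extra cells don't rescue this method.

So I couldn't conclude that. GenJet transfection in suspension impairs C2C12 differentiation and gives little expression, probably through stress. I'll keep the layer whole and transfect at about 95% confluence. I'll give 2 µg plasmid and 8 µL GenJet 15 minutes in 200 µL serum-free DMEM, then drip that onto cells under another 200 µL. After 20 minutes at 37°C I'll add 2 mL growth medium, and 3.5 hours later I'll start differentiation. Before interpreting any faint band, I'll confirm that elongated myotubes have formed.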